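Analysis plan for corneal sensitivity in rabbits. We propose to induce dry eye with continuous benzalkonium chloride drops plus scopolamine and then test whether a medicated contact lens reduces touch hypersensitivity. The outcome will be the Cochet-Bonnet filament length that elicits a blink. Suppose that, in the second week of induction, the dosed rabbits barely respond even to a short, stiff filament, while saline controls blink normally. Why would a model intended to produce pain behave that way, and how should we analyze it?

A temporary loss of sensation is familiar from hands-on work in guinea pigs given continuous 0.2% benzalkonium chloride plus scopolamine. Around day 10, their corneas are swollen, sometimes ulcerated and almost numb. With dosing unchanged, swelling and ulcers mostly resolve, and the corneas are hypersensitive from day 21 through day 35. That late state is established in young albino males. Acute surface injury might cause the numbness, or nerves might be damaged directly and recover in an overexcitable state, but neither explanation has been tested.

We will therefore not treat second-week numbness as proof of lasting denervation or model failure, or use it as a pain baseline. Because rabbits may follow a different course, we will proceed as follows.

1. We will arrange veterinary monitoring and humane endpoints before dosing, since corneal injury can be severe.

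2. We will run a small pilot with saline controls, continuing induction through any numbness as welfare allows. Slit-lamp findings and masked filament thresholds will be recorded on days 0, 7, 10, 14, 21, 28 and 35.

3. We will touch only unulcerated areas and report absent responses as observations. The time course will show whether there is a numb phase, without identifying its cause.

4. If hypersensitivity appears and holds, its onset will set the main study's baseline day, even before day 21, provided ulcers have largely healed. Otherwise, we will revise the model.

5. In the main study, we will randomize once ulcers have largely healed and rabbits blink at a longer, softer filament than saline controls do. Induction will continue throughout treatment.

6. We will compare treated rabbits with concurrent untreated model rabbits, because sensitivity may keep rising.

7. Since injury can also dull the response, we will count reduced sensitivity as benefit only where the corneal surface and nerves have not worsened.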